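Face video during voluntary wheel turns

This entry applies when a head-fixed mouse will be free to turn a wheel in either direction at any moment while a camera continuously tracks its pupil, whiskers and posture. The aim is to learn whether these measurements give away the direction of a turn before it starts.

1. Place windows on a regular clock grid. Counting back from turns can mislead, since this makes even a slow, nonpredictive random walk decodable early. Its importance in animal recordings has yet to be pinned down.
2. Decode the next direction from past frames only, testing on held-out blocks to prevent leakage.
3. Score all windows together, because grouping by time until the turn reinstates alignment.
4. Call the result prediction only if it exceeds a no-signal baseline. Otherwise, present any turn-aligned accuracy as classification, and do not read its onset as the moment of choice.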